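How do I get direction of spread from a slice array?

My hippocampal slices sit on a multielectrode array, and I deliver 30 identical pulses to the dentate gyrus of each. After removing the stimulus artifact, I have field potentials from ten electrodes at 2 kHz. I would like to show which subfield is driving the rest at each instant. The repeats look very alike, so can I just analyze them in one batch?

Best answer: Give each repeat its own General Linear Kalman Filter fit, with enough lags for your slowest conduction delay and 0.02 for both adaptation constants. Then take the mean of the 30 squared partial directed coherence estimates. You lose some promptness but suppress phantom pathways.

A single batch fit reacts faster, yet at 2 kHz it can overfit and miss the driving subfield, even with tiny prediction errors. It would need antialiased resampling to around 500 Hz or much lower constants. These values aren't established for slices, so confirm that you recover the known circuit.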